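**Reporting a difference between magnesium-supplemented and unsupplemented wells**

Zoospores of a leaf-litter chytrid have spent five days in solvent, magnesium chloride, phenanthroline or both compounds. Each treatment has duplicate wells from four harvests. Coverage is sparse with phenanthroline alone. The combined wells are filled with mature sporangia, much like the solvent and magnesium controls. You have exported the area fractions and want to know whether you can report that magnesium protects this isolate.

**Assessment:** Protection can escape an area measurement when a metal keeps spores viable but they remain too inhibited to grow. Revealing it then takes several further days in plain medium. Here, the supplemented spores have already become sporangia in the presence of the chelator. The benefit is visible, so the ordinary endpoint comparison is sufficient.

**Action:** Check that all images were acquired and thresholded consistently, and that the outlines follow cells rather than deposits. Subtract the phenanthroline-only area fraction from the combined area fraction. Evaluate this difference with a beta mixed model that includes magnesium, chelator and their interaction, with a random effect for harvest. Give its confidence interval, and adjust for multiple comparisons if you make several.

**Reporting:** If the analysis supports the difference, state that magnesium supports growth during phenanthroline exposure at these concentrations. Describe the sparse wells as inhibited, since their viability was not measured. Avoid naming a molecular target, because rescue alone does not identify one and added metal may simply reduce the amount of free chelator.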